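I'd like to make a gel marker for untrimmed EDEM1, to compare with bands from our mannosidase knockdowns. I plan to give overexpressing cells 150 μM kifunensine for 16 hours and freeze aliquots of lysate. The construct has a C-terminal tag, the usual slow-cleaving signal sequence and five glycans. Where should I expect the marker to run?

You would be treating equal position as equal structure, and molecules that match in one property often get given one name. The pigment gomphrenin I is mistaken for betanin that way, since their masses are identical. Your marker should run slightly high, but 0.8–3.2 kDa of mannose looks much like 2–4 kDa of uncut signal sequence. If both contribute, even fully untrimmed EDEM1 in a knockdown could fall below it and seem partly trimmed.

Indeed, with your treatment, EDEM1 remains above its control after N-glycan removal, perhaps from delayed cleavage, though that isn't established. Run denatured marker, control and knockdown lysates with and without PNGase F, and check that digestion is complete. Compare only the part of each shift that digestion abolishes.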